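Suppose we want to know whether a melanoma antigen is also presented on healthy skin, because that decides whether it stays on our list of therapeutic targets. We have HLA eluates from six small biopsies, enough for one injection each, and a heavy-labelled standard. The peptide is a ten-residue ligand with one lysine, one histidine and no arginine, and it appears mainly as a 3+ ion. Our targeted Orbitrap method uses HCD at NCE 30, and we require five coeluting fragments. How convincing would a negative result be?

It is only as convincing as the assay is sensitive, so count the basic side chains. Arg, Lys and His total two here, against three charges. The spare proton probably makes the backbone easy to break. This ion may therefore do best in the mid-teens, about half our setting and perhaps ten units below its 2+ form.

You may want to compromise at 23, since we need five fragments. But five specific fragments can already be abundant at 16, even with precursor left over. Extra energy can destroy the long ones, and we could call a positive biopsy negative.

Counting only gives us a guess, and instruments differ. Before touching the eluates, infuse the standard and sweep NCE from 4 to 42 in steps of two, with five scans each in random order. Average the scans, discard precursor-derived ions and fragments under three residues, and choose the energy where the fifth strongest fragment has its highest absolute intensity. Establish the detection limit there, in matrix. A negative biopsy then means that any antigen in the eluate lies below that limit.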